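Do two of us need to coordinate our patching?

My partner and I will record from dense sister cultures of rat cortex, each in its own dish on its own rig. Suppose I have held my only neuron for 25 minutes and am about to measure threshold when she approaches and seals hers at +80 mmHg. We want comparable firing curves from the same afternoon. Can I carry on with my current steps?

Yes. A new seal matters when the cell being measured is nearby in the same connected culture. There, pipette outflow and indentation start a calcium plateau that passes mainly through gap junctions and briefly makes about a third of neighbors more excitable, which warrants a 10-minute wait.

Your neurons are in separate dishes, sharing neither cell contacts nor bath, so her approach has no route to your cell. Your own seal is already 25 minutes old. Run your current steps on schedule while she patches.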